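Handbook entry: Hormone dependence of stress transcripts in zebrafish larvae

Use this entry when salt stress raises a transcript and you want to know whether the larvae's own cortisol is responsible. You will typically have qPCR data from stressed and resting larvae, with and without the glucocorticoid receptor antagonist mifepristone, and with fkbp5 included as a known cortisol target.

1. Titrate cortisol, measuring both transcripts at your planned harvest time, and dilute until yours reaches baseline. Genes sharing a receptor can saturate at very different doses, so fkbp5 could fall tenfold while yours stays fully induced.

2. Locate the inhibited fkbp5 level on its own curve. This estimates the cortisol activity that remains, which must lie near the bottom of your transcript's curve.

3. Titrate mifepristone against enough cortisol to induce your transcript fully and cover plausible stress exposure. Choose a nontoxic dose that returns **your transcript** to near baseline. This step matters most, because it shows that dependence would be detectable.

4. Run vehicle, salt and cortisol, each with and without mifepristone, to verify blockade in the same clutch.

5. Cross-check by genetically reducing cortisol synthesis. Measure the remaining hormone, because partial depletion can also leave a gene saturated.

If salt induction is unchanged while cortisol induction disappears, the data support independence from this receptor under your conditions. If both persist, record that blockade was not demonstrated and cortisol may still contribute.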